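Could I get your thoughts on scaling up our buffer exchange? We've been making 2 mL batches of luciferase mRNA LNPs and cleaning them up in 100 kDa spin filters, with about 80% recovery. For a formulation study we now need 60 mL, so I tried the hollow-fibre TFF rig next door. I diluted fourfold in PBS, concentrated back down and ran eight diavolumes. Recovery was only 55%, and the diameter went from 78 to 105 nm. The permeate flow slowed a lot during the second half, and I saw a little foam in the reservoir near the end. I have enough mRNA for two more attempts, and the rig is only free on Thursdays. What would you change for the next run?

I'd run more gently and keep air out, since fouling and foaming probably caused both the growth and the loss.

Keep the return line submerged, tighten the fittings and stay well above the minimum working volume. With 100 kDa mPES fibres, start around 2,000 to 4,000 per second shear and 2 to 3 psi transmembrane pressure, throttling the permeate. Diafilter at twice your previous volume, use five or six diavolumes, and concentrate last. Finish by recirculating one or two hold-up volumes of buffer with the permeate closed, which may recover plenty.

Rehearse with empty LNPs first, ideally the same Thursday. Check size and RNA after each stage, including the permeate and flush. Growth straight after dilution implicates the PBS step, while steadily falling flux calls for more membrane area. Your fallback is dialysis in large cassettes.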